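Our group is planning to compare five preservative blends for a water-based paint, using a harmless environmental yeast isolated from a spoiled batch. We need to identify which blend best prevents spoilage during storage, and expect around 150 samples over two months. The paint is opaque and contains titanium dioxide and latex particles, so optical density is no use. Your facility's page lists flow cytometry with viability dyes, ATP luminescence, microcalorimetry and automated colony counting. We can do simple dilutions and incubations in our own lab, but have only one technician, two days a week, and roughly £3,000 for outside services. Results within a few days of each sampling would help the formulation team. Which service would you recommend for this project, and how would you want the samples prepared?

I'd choose automated colony counting, in a challenge test. It measures whether yeast survive and regrow, detects low numbers, and gives results in three to five days. Pigment and latex interfere with flow cytometry and ATP readings. Microcalorimetry handles opaque paint well and could help compare two finalists, but is usually too slow and costly for 150 samples.

Test five blends plus unpreserved paint in three separate pots each. Eight samplings gives 144 samples. Inoculate 100 g per pot to about a million cells per gram, adding no more than 1 mL of suspension, and store closed at 25°C. Sample on days 0, 2, 7, 14, 28, 35, 42 and 56, reinoculating just after the day 28 sample to test the remaining protection. Start on a day that fits your technician's schedule, shifting day 2 if needed.

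Stir each pot and weigh 1 g into 9 mL of neutraliser, such as Dey-Engley broth, so the preservative stops acting. Make tenfold dilutions and promptly spread 0.1 mL of three suitable dilutions on malt extract agar, adding chloramphenicol if bacteria are present. Incubate at 25°C. Plating the first dilution gives a detection limit of 100 CFU per gram; spreading 1 mL across three plates lowers it to 10.

Run a short pilot first. Add about 100 yeast cells per plated volume to each neutralised paint and look for at least half the recovery of a paint-free control. If it falls short, dilute further or change neutraliser. Confirm that the yeast persists in unpreserved paint, and send us trial plates, since white paint specks can be counted as colonies.

Your budget allows £20 per sample, so get a quote for counting only, using poured plates you buy in and incubate yourselves. If money or time is tight, count the early dilution series by hand or drop day 42. Choose the blend with the fastest kill and no regrowth after both challenges, then check it against spoilage bacteria before adopting it.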